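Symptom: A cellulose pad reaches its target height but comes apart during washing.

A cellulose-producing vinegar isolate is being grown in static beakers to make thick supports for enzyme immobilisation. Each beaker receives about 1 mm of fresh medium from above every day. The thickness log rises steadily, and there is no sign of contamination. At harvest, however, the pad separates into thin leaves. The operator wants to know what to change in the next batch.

A rising thickness reading can come from a pile of separate pellicles as easily as from one. A floating pellicle gets heavier as it grows, until even a 1 mm feed submerges it. Another then forms above it without bonding.

To correct this, restart with the first pellicle anchored. Hang woven stainless steel mesh from the rim, rigid and level, and add inoculated medium until the meniscus meets it. Choose an aperture of about 1 mm so that cellulose grows into the weave. It only rests on 0.2 mm mesh, and it embeds so firmly in 2 mm mesh that more is lost on peeling.

After the pellicle forms, resume daily feeding, using a volume in millilitres of 0.1 times the beaker's internal cross-section in square centimetres. Leave the mesh where it is. If liquid gaps appear, inspect attachment first, and reduce the feed if pooling continues.

These settings are unconfirmed for your isolate. Try apertures and feeds on either side, scoring attachment, layer separation and residue on the mesh.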